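Dear student,

A fungal geneticist would naturally assume that one sugar is as good as another for keeping wall-free cells intact while they take up DNA. Yet in Ilyonectria, the transfer nearly fails in the usual sorbitol and succeeds in the same concentration of mannitol. Nobody knows why.

Someone measuring target binding by proteins on cell surfaces might equally assume that albumin, added to imitate blood, is mere scenery. But it can raise the binders' fluorescence, possibly through crowding, and so counterfeit tighter binding. These cases need not share a mechanism. In each, a plentiful background substance produces an effect that gets credited to the specimen.

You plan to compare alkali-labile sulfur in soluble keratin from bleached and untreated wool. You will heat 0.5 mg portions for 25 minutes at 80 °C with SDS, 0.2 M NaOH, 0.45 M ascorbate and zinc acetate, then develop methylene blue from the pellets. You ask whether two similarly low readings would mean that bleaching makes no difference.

Your samples will both sit in a huge excess of one helper, enough for its incidental chemistry to shape both readings. Ascorbate is your sorbitol, and a poor sulfide yield could be blamed on the wool just as poor transformation is blamed on the fungus. Don't expect the boost seen in cytometry, though. With albumin in NaOH at 80 °C, this much ascorbate markedly reduces the yield, for reasons still unknown. I suspect that keratin will behave alike, in which case a real difference could sink into the background.

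The geneticist must keep some sugar, but you can drop the reductant entirely, as alkali releases sulfide unaided. Use about 0.2 M trisodium phosphate, which repeats better than NaOH, with 0.12 M SDS and 40 mM zinc, all added before heating. Begin with 45 minutes at 95 °C and find keratin's plateau. Test my suspicion by running your original mixture with full, one-fifth and no ascorbate at matched pH and salt strength, and compare the wools in the ascorbate-free phosphate.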